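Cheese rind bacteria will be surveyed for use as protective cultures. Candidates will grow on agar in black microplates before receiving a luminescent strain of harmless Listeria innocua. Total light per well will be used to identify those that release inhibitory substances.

The indicator will be dispensed in broth, since an agar layer can shelter cells at the well's edge from poorly diffusing inhibitors, leaving enough light to conceal a producer. Plates will be measured at 24 and 48 hours. Partial dimming may be simple competition, so a hit must reach background: signal ≤ blank mean + 4 × blank SD, using indicator-free blanks. This indicator needs its own validation with known producers and nonproducers. Because strong acid also extinguishes light, hits will undergo pH checks and a separate inhibition assay.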